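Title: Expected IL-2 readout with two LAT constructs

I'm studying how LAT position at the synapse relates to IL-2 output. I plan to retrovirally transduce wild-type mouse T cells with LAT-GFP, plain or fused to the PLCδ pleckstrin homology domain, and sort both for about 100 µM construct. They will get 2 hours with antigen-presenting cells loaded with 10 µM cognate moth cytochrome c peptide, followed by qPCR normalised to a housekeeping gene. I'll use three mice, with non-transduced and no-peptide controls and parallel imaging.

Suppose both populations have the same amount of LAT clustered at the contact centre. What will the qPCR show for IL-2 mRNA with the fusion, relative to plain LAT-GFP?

My first thought is that equal central LAT should give equal IL-2. If that proved wrong despite clean controls, I would look for something the fusion does besides positioning LAT. The PLCδ PH domain binds PIP2, which PLCγ1 must cleave to generate the calcium and diacylglycerol signals that drive IL-2 transcription.

Is there enough domain to matter? Averaged over cell volume, PIP2 amounts to roughly ten to a few tens of micromolar, and the domain binds it with low micromolar affinity. A few micromolar construct would leave most of the lipid free. At 100 µM, the domain probably outnumbers it severalfold and is tethered to the membrane beside it. Resynthesis might compensate partly, but I would expect substantial sequestration, disturbing actin regulation as well. The domain also binds IP3, which could further blunt calcium release.

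Would the controls reveal this? Plain LAT-GFP matches LAT overexpression but has no such lipid-binding domain, non-transduced cells would respond normally, and no-peptide samples would stay low. Imaging could show identical clusters while signalling fails downstream. Nor would I count on strong peptide stimulation to overcome a shortage of accessible substrate.

I therefore expect lower IL-2 mRNA with the fusion, probably markedly lower, through PIP2 sequestration and independently of LAT position. To study position, I would sort for a few micromolar construct and include a lipid-binding-deficient fusion and an expression-matched, membrane-anchored PH domain without LAT. Reduced calcium flux, with IL-2 restored by PMA and ionomycin, would support this explanation.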